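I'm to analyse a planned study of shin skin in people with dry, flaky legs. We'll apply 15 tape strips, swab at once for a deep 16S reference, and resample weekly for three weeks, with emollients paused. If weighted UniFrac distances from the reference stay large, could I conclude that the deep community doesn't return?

My yardstick is whatever survives a removal step. When removal exhausts the target, sequencing describes background DNA, which a real community has no reason to grow towards. If our tape clears these shins, distances could stay large however well they recover.

I know that healthy upper buttock can lose detectable bacterial DNA by about 15 strips, making 10 the sensible reference and 15 the wound. Other groups' results are mixed, and flaky shins may strip quite differently, so I can't borrow those counts untested.

Before drawing that conclusion, I need qPCR at 0, 5, 10 and 15 strips, with the reference set at the deepest level that reliably beats blanks. I'll ask for one patch per baseline depth on one shin, and three wounds on the other, each swabbed only once.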